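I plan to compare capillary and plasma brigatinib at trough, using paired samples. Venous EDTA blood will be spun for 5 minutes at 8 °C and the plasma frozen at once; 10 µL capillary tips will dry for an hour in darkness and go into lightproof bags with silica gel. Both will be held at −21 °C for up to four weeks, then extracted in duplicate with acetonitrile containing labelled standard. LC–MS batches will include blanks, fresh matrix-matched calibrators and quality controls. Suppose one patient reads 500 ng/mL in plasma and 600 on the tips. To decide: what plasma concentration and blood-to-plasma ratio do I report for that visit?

Let's draw two routes, one from venous plasma and one from dried capillary blood. Each is read against calibrators in its own matrix, which for the tips means blood dried on the same devices. The labelled standard corrects for ionisation and handling after extraction, so we need to ask what it misses.

First, our patient tips are aged while the calibrators are fresh. Standard added in the solvent cannot correct for drug that degraded or stayed trapped in the tip, and haematocrit can also affect that release. A 10% relative loss would mean a true ratio of about 1.33. However, four weeks frozen, dry and dark is gentle storage, and the plasma is frozen promptly too. We have no particular reason to expect a substantial loss, and stored quality controls spanning the haematocrit range would verify this.

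Second, we spin at 8 °C, and partitioning between cells and plasma can depend on temperature. To explain the whole gap, cooling would have to pull plasma down from 600 to 500 ng/mL. At a haematocrit of roughly 0.4, that means raising the cellular concentration by a quarter during a five-minute spin in which the tube only partly cools. That seems unlikely.

Third, capillary and venous blood can differ while drug is being absorbed, but at trough that gradient should be small. Nor do the two readings need to agree, because the tips include drug in blood cells. At that haematocrit, 600 in blood and 500 in plasma imply about 750 ng/mL in cells, which is physically reasonable.

Provided the batch controls pass, we report a plasma concentration of 500 ng/mL and a capillary blood-to-venous plasma ratio of 600/500, or 1.2. We apply no haematocrit correction to either, and we use the full paired dataset to derive any general conversion factor.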